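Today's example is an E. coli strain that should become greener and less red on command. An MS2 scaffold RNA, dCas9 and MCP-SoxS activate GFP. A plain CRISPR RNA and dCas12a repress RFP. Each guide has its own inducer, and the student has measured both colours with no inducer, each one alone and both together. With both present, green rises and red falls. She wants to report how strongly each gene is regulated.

She should keep these constructs and calculate ordinary fold changes. Subtract the background, normalise to cell density, and divide activated GFP by uninduced GFP. For repression, divide uninduced RFP by repressed RFP. Then report the same ratios with both inducers present, including the variation between replicates.

You may remember that pairing a plain guide with a scaffold RNA can cause trouble. That happens when both load into the same dCas9. The plain sgRNA apparently takes the protein more effectively and can suppress most activation, even without a target. The remedy there is to put the MS2 scaffold on both guides, since it still represses downstream of a promoter despite recruiting SoxS.

But look at which protein does her repressing. It is dCas12a, which recognises its own kind of guide. Her CRISPR RNA does not occupy dCas9, and moving its spacer onto the activator's scaffold would stop it working with dCas12a.

Reports on guide interference differ between laboratories, so check any new strain. She can do so by comparing GFP activation with and without the second inducer.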